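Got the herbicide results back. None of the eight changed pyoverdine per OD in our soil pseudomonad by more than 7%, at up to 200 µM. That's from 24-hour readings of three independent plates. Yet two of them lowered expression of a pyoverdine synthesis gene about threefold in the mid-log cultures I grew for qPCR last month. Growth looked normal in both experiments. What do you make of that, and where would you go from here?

Both results could be right. The two herbicides may delay pyoverdine production, with cultures catching up by 24 hours. The qPCR captures one moment, whereas pigment accumulates, and iron feedback can bring cultures to the same final level.

If the qPCR cultures grew in flasks, I would suspect the vessel just as much. Pyoverdine production depends partly on oxygen, and even shaken wells can run short, which may hold back the controls and hide inhibition. Iron availability can differ too. The fluorescence, if that is your readout, could also be outside its linear range, or the herbicides could have shifted your qPCR reference gene.

First, read a dilution series of a 24-hour supernatant and check the raw reference Cq values. Then run one time course in plates and flasks (one-tenth full, about 180 rpm), matching medium and inoculum. Give each format those two herbicides at 200 µM, a solvent control and a repressed control with 50 µM ferric chloride, using three independent cultures. Measure OD and pyoverdine hourly through growth and again at 24 hours. Take RNA from the same cultures at mid-log and early stationary phase, measuring your gene and pvdS against two validated references. Plot pigment against OD so that small growth delays don't mislead you.

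An early gap that closes means a transient effect, so rescreen all eight at that point. If pigment drops only in flasks, retest all eight there, since the plates may have missed others. Lower transcript with unchanged pigment throughout in both formats suggests that this transcript isn't limiting production. If neither transcript nor pigment drops in either format, I would report no effect under these conditions.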